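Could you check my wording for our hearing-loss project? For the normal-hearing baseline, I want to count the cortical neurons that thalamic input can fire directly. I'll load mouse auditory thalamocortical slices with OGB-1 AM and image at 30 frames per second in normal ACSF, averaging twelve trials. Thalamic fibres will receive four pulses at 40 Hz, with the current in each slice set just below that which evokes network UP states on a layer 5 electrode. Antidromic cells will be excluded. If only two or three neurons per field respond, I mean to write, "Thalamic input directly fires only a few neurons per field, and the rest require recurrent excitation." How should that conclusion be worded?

Your sentence makes two claims, one about how many neurons the thalamus can fire and one about why the others stay silent, and both depend on what limits the count. Excluding antidromic cells removes one source of overcounting. Imaging at 30 frames per second cannot separate monosynaptic from polysynaptic spikes, but any polysynaptic contamination would make the direct count smaller still, so it does not threaten "few". OGB-1 can miss single or unreliable spikes, although four pulses and twelve trials give you a reasonable chance of detecting dependable responders.

The stimulus setting matters much more. You choose the current by keeping it below the point where the cortex ignites, and ignition is itself driven by the neurons that thalamic input fires. If a small number of directly driven cells is enough to start an UP state, your procedure guarantees a small count. A stronger stimulus could recruit more thalamic axons, whose converging inputs might directly fire many more neurons, but those responses would be buried in the UP state. Two or three cells may therefore reflect how easily the network ignites, without showing the limit of thalamic drive.

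For the same reason, the silent neurons have not been shown to require recurrent excitation, since they may simply need more thalamic fibres active. This also affects your baseline: if hearing loss makes the cortex more excitable, you would turn the current down and could count fewer responders with thalamic connections unchanged.

Write, "At stimulus intensities just below UP-state threshold, thalamic stimulation evoked detectable calcium responses in two to three neurons per field; this may underestimate the number that stronger thalamic input can fire directly." Drop the claim that the rest require recurrent excitation. I am confident this protocol cannot establish it, though the size of any undercount is unknown.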